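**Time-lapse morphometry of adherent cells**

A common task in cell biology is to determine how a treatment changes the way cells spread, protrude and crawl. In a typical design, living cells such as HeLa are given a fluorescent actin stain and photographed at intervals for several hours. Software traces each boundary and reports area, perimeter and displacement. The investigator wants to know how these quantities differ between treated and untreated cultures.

The most important decision is the choice of stain, because cortical actin controls the very shape being measured. SiR-actin, the familiar choice, derives from the filament stabiliser jasplakinolide. In live HeLa cells it causes membrane blebbing and bright actin aggregates within six hours, even at 100 nM, so a low dose is no safeguard. At 500 nM it also slows migration. Adding verapamil to improve weak labelling brings on aggregates and extensive blebbing as early as one hour, including in cells that are not dividing.

Use SiR-XActin instead. In HeLa cells it labels more evenly and about five times faster, largely avoids these artefacts, and has no significant effect on migration or division timing. Its much weaker binding to actin may explain why it is gentler.

1. Add SiR-XActin to the culture medium. Use 500 nM for routine staining or migration, and 1 µM for division, STED or long time-lapse imaging.
2. Leave out verapamil.
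3. Incubate for about two hours under normal culture conditions.
4. Without washing, image with excitation near 652 nm.
5. Include the same concentration of probe in any replacement medium, including medium that delivers the treatment.

Cell types differ in their response. U-2 OS cells do not bleb with either probe over 16 hours, although SiR-actin accumulates along their fibres. In primary cells, tissues and organoids the comparison is untested, and distortion should be treated as an open risk. When moving to such a system, compare labelled and solvent-only wells by transmitted light for the full experiment, and inspect the fluorescence for aggregates. If labelling alters the cells, the first thing to try is a lower dose and less illumination.

For a HeLa recording of a few hours, add 500 nM SiR-XActin to treated and untreated cultures two hours ahead, and film them in that same medium.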